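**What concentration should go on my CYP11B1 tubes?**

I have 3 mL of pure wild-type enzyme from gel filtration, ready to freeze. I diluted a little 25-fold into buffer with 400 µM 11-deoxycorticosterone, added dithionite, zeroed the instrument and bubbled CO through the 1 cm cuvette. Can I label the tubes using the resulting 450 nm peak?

Use an unreduced sample instead. With your steroid concentration and dilution, stock µM = A393 × 25 / 0.096, provided the peak shifts cleanly to about 392 nm and extra steroid changes nothing. This generic coefficient can also count inactive heme.

Your existing reading runs low because dithionite reduces only some CYP11B1, despite saturating steroid, and the remainder cannot bind CO.

For a CO measurement, swap the steroid for 5 mM Cymal-5. Check against an enzyme-free blank that the 448 nm peak has no 392 or 420 nm shoulder, then calculate (ΔA450 − ΔA490) × 25 / 0.091.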